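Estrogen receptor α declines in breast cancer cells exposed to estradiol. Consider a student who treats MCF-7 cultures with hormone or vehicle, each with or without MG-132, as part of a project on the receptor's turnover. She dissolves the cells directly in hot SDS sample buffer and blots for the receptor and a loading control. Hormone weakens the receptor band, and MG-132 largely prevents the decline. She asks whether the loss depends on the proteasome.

The customary way to preserve an unstable protein is to block the proteasome, which can mislead when the aim is to identify its partners. An interaction may weaken even as the protein and other partners become easier to recover. Support for this effect is slight, but a binding negative obtained under inhibition deserves a parallel test without the drug.

This student's samples went straight into hot SDS, and her measurement is total receptor. No conclusion depends on a complex surviving. Proteasome activity is the very variable she means to test, so the inhibitor is the appropriate tool.

She should analyze the blot in the normal way. Using unsaturated exposures, she subtracts background and divides each receptor signal by its loading control. She then calculates the fraction remaining as the hormone value divided by the matching vehicle value, separately with and without MG-132. If the drug consistently brings that fraction closer to one in independent repeats, and the cells remain healthy, she can conclude that the loss depends on proteasome activity.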